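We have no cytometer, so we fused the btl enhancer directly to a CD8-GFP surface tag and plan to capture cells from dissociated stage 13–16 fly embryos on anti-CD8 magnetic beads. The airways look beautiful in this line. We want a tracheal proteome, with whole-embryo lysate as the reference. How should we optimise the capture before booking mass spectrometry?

Most people would begin with extra washes and a second column. These remove untagged passengers, but beads retain cells that display the tag, whatever their tissue. Because btl is also active in amnioserosa, lateral ectoderm, endoderm and ventral midline, even flawless capture can deliver a mixture. A midline reference proteome would account for only one of those sources.

Test the label before refining the capture. Stain whole embryos for CD8 at each collection stage, turn up the gain, and record everything positive. Then run small captures at several wash stringencies. By qPCR, divide each marker's normalised abundance in bound cells by that in whole embryos, covering trachea, every other tagged tissue and untagged mesoderm.

Lingering mesoderm calls for better washing. Other tagged tissues rising alongside trachea call for a different enhancer, which must pass the same checks. If you keep this line, report a proteome of tag-positive cells and localise interesting proteins by staining.

The evidence comes from fluorescence sorting of one reporter, so let your pilot establish how mixed a bead preparation is.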